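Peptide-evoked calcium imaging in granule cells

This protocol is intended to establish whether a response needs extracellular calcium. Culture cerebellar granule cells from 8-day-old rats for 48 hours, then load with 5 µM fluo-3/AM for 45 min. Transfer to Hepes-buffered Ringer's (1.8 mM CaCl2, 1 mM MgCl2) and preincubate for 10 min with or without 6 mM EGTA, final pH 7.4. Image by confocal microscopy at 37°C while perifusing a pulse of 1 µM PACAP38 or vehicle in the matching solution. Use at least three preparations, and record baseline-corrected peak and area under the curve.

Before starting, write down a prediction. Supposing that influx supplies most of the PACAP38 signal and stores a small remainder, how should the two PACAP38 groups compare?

I picture a granule cell entering the EGTA solution. With 6 mM chelator against 1.8 mM calcium at pH 7.4, free calcium outside drops to roughly tens of nanomolar, removing nearly all the supply for influx. Most magnesium stays free, helping to stabilise the membrane. Over the ten-minute wait, cytosolic calcium drifts down and the stores leak without refilling. They could lose much of their content, but since they supply only a small remainder, that would just widen an already large difference.

Then PACAP38 arrives. Could EGTA stop it binding? PAC1 recognition has no established requirement for extracellular calcium, and 1 µM is roughly a hundred to a thousand times the concentration needed for substantial occupancy. Affinity would have to collapse to matter, which is unlikely. The control cell, meanwhile, keeps both its calcium supply and its stores.

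I predict a clear rise in normal Ringer's and a much smaller peak and area in EGTA, with at most a small, brief transient above its matching vehicle. That would show that the response largely needs extracellular calcium. I wouldn't treat the residual as the exact store contribution, because the wait may shrink or erase it.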